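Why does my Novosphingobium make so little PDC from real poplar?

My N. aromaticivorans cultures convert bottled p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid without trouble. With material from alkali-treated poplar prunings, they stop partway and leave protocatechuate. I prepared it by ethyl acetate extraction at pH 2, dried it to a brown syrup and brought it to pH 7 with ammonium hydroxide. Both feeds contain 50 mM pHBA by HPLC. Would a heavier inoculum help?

Best answer: First assay ammonium in both feeds and divide by their pHBA concentrations. The bottled material should give about 1. Syrup like yours can give around 4, probably because other acids soaked up ammonia too. That would mean 200 mM ammonium before any pH control, about twice the level where conversion starts slipping. Whatever extra aromatics you extracted won't compensate.

If the ratio is high, either dilute to about 20 mM pHBA or remake the feed. To remake it, do two equal-volume ethyl acetate extractions at pH 5.5, then recover the pHBA from the solvent with around twenty small washes of plain water, replacing lost solvent and following recovery by HPLC. Evaporate the water until pHBA is about 75 mM, add ammonium hydroxide to neutrality and confirm that the ratio is now near 1.

Use it at about 45 mM with 50 mM glucose, in increments that leave less than 20 mM pHBA in the culture. Keep total ammonium, including titrant, below roughly 100 mM.

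Organic inhibitors haven't been ruled out. Spiking your bottled feed to the same ammonium level will help you tell.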